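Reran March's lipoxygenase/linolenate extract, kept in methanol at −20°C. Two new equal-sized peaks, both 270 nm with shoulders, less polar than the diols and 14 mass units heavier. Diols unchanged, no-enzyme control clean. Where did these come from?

My best bet is that methanol has opened an allylic epoxide left in the extract, giving two 9-methoxy-16-hydroxy epimers. Lipoxygenases can convert their hydroperoxide product into a leukotriene A-type epoxide. Leukotriene A4 hydrolyses in seconds, but the 15,16-epoxytriene from α-linolenate can apparently survive incubation and ether extraction. Water opens this to diols, while methanol slowly gives the corresponding methyl ethers, which are less polar and 14 mass units heavier. The shouldered 270 nm spectrum fits a conjugated triene, and the equal sizes suggest nonenzymatic attack from either face.

The main alternative is methyl esterification of the diols, which gives the same mass shift. That should deplete the diols, although a small loss is easily missed. It becomes more likely if your workup left acid behind, which would also make survival of the epoxide doubtful.

You can distinguish them with the extract you have:

- Check negative-ion LC-MS. Methoxy acids should give a strong ion at m/z 323, against 309 for the diols, whereas methyl esters respond poorly. If that is how you measured the masses, ethers are already favoured.
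- Treat an aliquot with 0.2 M KOH in aqueous methanol for an hour at room temperature, neutralise and rerun. Esters revert to the diols, while ethers survive.
- If that is ambiguous, GC-MS after methylation, hydrogenation and silylation should locate any methoxy group.

The epoxide's lifetime is uncertain, so extract a fresh incubation with minimal acid and store half in methanol and half in dry acetonitrile. The pair should grow only in methanol.

If that is inconclusive, trap it directly. Incubate on ice for 10 to 30 seconds, or longer if conversion is low, preferably with the purified hydroperoxide and plenty of enzyme. Quench half into ten volumes of cold, mildly acidified methanol. Quench the rest into acidified water, adding the same amount of methanol a few minutes later. The pair should be prominent only in the direct methanol quench. Include hydroperoxide without enzyme, because a linolenate-only control doesn't test for hydroperoxide breakdown.

Your March diol measurements should still stand, but may underestimate epoxide formation. If the ethers are confirmed, report them as solvent artifacts and add them to the hydrolysis diols for that estimate. Analyse future extracts promptly, or store them acid-free in dry acetonitrile under argon at −80°C, checking stability against a fresh run. Keep this one for co-injection, since it may be useful evidence of how your diols form.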